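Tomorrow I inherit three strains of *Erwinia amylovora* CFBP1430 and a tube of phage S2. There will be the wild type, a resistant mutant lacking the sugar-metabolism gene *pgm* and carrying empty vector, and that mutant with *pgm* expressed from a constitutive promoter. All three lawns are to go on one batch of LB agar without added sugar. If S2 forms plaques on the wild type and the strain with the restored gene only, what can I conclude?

I remember that 0.2% arabinose on LB restores S2 infection of this mutant without *pgm*. With an arabinose-inducible plasmid, the inducer could therefore pass for the gene, and I would need the empty-vector mutant plated with and without it.

But my promoter is constitutive. I add no inducer, and every strain shares one medium, so the two mutant lawns differ only in the gene. I will spot S2 dilutions as planned, and if that pattern appears, I will conclude that *pgm* restores sensitivity.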